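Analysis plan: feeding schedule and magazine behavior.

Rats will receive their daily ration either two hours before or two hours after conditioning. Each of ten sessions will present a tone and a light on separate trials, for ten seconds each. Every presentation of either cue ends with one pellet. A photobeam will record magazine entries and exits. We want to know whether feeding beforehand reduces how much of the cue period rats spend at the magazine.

The primary outcome will be percentage of cue time in the magazine, analyzed in its original units.

Relying on time becomes a problem when the aim is to measure discrimination between a rewarded and an unrewarded cue. Rats can express that difference through visit frequency or speed of arrival, which justifies combining the measures within each animal. Here, both cues earn the same pellet on every trial, so there is no trained discrimination to recover. Our question concerns overall response level, and standardizing within each rat would remove the very group difference we want to estimate.

We will therefore average percentage time by rat, cue and session, counting trials without magazine activity as zero. A mixed ANOVA will have feeding schedule as its between-subjects factor, with cue and session as repeated factors. The main effect of schedule is the primary test, reported with the mean difference and its confidence interval. We will inspect residuals and correct for nonsphericity where needed. Conclusions will be stated in terms of time spent at the magazine.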